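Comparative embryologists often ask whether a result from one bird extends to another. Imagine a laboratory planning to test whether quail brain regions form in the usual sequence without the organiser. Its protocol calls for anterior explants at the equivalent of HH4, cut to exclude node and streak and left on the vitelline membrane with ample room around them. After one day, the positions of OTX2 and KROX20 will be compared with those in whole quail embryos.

In chick, this preparation often places OTX2 behind KROX20, while HH4 explants that are closed at the midline and tightly confined keep the normal sequence despite lacking the node. Quail may well behave alike, so a reversal should not be read straight away as a need for the organiser.

Before changing the protocol, prepare about ten explants in the existing way and ten with the cut repaired. For the latter, ease the sides of the midline slot together with an eyelash knife, then enclose the tissue in a snug ring of small membrane burns made at 250°C with a soldering iron. Check that the sides still meet, mark the original orientation and culture both sets for 24 hours. Include whole embryos confined equally tightly.

Stain for CHORDIN too, keeping positives apart because they contain node-derived tissue. Judge sequence only where both regional markers show, and replace unscorable specimens. If the open set shows reversals and the repaired set heals in normal order, adopt closure and tight confinement for the quail work.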